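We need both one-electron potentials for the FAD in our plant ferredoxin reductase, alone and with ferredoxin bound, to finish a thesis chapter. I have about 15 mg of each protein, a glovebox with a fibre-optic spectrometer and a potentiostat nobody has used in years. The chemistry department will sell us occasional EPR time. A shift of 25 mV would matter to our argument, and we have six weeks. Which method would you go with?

I would use optical redox titrations in the glovebox, measuring potential with platinum and Ag/AgCl electrodes. You only need a high-impedance voltmeter.

- Titrate 30 to 40 µM reductase with dithionite and back with ferricyanide, using about 1 µM mediators, including benzyl and methyl viologen.
- Fit both potentials together, following 456 nm and the semiquinone near 600 nm.
- Repeat with twofold ferredoxin at low salt, confirming saturation. Titrate ferredoxin alone too, and include its spectra and the viologens' in the fit.

Run triplicates at fixed pH and temperature, checking the reference daily, and aim for 10 mV precision. Semiquinone yield sets the separation between the potentials, so spend your EPR time quantifying it against a spin standard, with and without ferredoxin, in case binding changes the radical's absorbance as well as its yield. If the electrodes still drift after a week, switch to xanthine/xanthine oxidase with a reference dye.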